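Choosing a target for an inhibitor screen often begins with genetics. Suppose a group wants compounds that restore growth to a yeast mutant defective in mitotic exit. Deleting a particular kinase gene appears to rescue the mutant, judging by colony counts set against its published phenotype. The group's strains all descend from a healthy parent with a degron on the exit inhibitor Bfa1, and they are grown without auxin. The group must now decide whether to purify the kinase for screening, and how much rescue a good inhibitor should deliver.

An uninduced degron can remove up to roughly nine tenths of a protein, sparing normal cells yet rescuing a mutant. Sharing the tag therefore cancels nothing, and the screen could chase a rescue caused by scarce Bfa1. Before purifying anything, compare tagged and untagged Bfa1 in stage-matched cells with an antibody to the protein. Score the exit mutant and the double mutant in both backgrounds, using independent cultures. Take the inhibitor benchmark from the untagged pair, as double-mutant survival minus single-mutant survival, and proceed only if it is usefully large.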